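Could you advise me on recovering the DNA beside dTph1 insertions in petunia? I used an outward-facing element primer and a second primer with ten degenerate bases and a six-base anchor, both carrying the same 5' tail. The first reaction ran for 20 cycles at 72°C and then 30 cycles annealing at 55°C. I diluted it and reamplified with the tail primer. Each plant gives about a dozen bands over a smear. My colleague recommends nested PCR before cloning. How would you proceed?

Follow your colleague's advice. Nesting can be unnecessary when the linear phase is followed by only one to three permissive cycles. Junctions then probably win because they need one rare priming by the degenerate primer, while background needs two.

You ran 30 permissive cycles. Products with the degenerate primer at both ends had ample opportunity to form and multiply, and the tail primer amplifies them too. Any of your bands could be background.

1. Design two untailed nested primers, successively closer to the element's end, leaving some known sequence beyond the inner one.
2. Dilute the first reaction about 100-fold and amplify with the outer nested primer and the tail primer.
3. Dilute again and repeat with the inner nested primer.
4. Carry a first reaction containing only the degenerate primer through both stages, and discard bands that it shares with your samples.
5. Clone bands that shorten by the distance between the nested primers.

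Accept a clone only if element sequence continues past the primer into the flank, then confirm it by PCR on genomic DNA.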